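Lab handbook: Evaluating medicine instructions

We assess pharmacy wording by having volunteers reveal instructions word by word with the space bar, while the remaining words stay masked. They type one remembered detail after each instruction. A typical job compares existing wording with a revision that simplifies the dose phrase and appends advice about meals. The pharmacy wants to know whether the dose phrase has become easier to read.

Unchanged words can be read about 25% faster when their sentence is lengthened, even if most additions come afterward and every trial tests recall. Appended advice could therefore make an unhelpful revision look successful.

1. Give both versions the meal advice and match their total length. This matters most, because length can shift times in every region, and a heavier memory load does not guarantee closer reading.
2. Keep trial counts, fillers and question proportions identical, because readers accelerate most on words that are never queried. This influence is much smaller.
3. If the advice itself is of interest, randomize its presence separately from dose wording, so that the two effects can be distinguished.
4. On shared words, fit log(RT) ~ wording + length * trial + (1 | participant) + (1 | item), with supported random slopes. Standardize trial and code short/long as −0.5/+0.5, so that the length coefficient b converts to a percentage as 100 × (exp(b) − 1).
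5. Refit without formerly final words or words just after insertions, since their local context changed.

The expected size is provisional and has not been established for medicine instructions. Steps 3 and 4 check it for our materials.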